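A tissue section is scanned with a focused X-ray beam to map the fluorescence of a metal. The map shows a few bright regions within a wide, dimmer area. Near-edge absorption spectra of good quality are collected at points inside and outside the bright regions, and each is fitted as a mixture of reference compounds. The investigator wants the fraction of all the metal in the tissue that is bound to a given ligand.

Measure bulk XANES on matched frozen tissue, take the overall fraction from it, and compare the hotspots against it. The reason follows from how the signal arises.

At fixed thickness, fluorescence is roughly proportional to concentration. At fixed counting time, a usable spectrum therefore requires some minimum concentration. Every good point exceeds that threshold, including those labeled background.

Counts also measure the amount of metal. Sum the background-subtracted counts of pixels within the sampled intensity range and divide by the total for a representative map. This gives w, the share of metal represented.

Let the ligand bind a fraction f of that share and f_rest of the remainder. Adding the two contributions gives

f_bulk = w × f + (1 − w) × f_rest.

Agreement between points refines f but leaves f_rest anywhere from zero to one. Hence f_bulk lies between w × f and w × f + 1 − w. This interval has width 1 − w, however many similar points are added. When w approaches one, the points suffice. When it is small, another ligand may dominate unseen, and the bulk spectrum supplies f_bulk directly.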